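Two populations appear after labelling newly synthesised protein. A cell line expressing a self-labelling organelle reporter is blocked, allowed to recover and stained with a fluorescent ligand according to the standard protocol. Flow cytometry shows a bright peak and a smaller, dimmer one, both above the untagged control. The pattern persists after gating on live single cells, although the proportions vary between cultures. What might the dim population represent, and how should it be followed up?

The dim population most likely consists of cells making less reporter, either because the line is a mixture of expression levels or because some cells are partly silencing it. Either would explain proportions that vary between cultures.

The quickest test is to split one culture three ways: unblocked and stained for total reporter, blocked and stained immediately for background, and blocked with normal recovery. The second sample is the proper baseline, since untagged cells cannot reveal incomplete blocking.

1. If total reporter also shows two peaks in similar proportions, expression is probably heterogeneous. Sort a narrow expression band, return to an early passage under selection or derive several clones. For recurrent silencing, use a safe harbour knock-in.
2. If total reporter is uniform and the dim peak exceeds the blocked baseline, those cells probably have lower synthesis, through quiescence, crowding or stress. Compare sparse and dense cultures, add a DNA stain and measure general translation with O-propargyl-puromycin. Standardise seeding and feeding, and test for mycoplasma.
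3. If the dim peak matches the blocked baseline, those cells made or retained little detectable protein and their signal is residual labelling. Increase blocker concentration or time until that baseline stops falling, then investigate as above.
4. If the peaks merge with more ligand or an efflux inhibitor such as 10 to 50 µM verapamil, dye availability was limiting. Use saturating ligand in a well-mixed suspension.

Depending on the line and reporter, some cells may also lose label through autophagy during the warm dye washout, mimicking low synthesis. Read an aliquot and its blocked control straight after cold washes. If the dim peak emerges only with the warm rest and shrinks with bafilomycin A1, use the immediate reading to estimate synthesis.

If the cause remains unclear, sort both populations, grow them for one to two weeks and repeat the assay. Populations that stay distinct indicate a heritable difference, whereas regeneration of both peaks indicates a reversible state. Image them too, to confirm correct localisation.

An organelle-specific difference in biogenesis or turnover becomes plausible when expression, cell size and general translation are comparable. For future runs, blocking with a saturating fluorescent ligand of another colour gives a new-to-old ratio in every cell. Report each population's frequency and median separately.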